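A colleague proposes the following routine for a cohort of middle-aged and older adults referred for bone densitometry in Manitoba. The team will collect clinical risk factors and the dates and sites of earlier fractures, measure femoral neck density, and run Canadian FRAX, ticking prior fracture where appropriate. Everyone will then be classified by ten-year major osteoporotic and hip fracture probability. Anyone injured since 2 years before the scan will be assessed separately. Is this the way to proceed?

The plan needs one more step before classification. In this population, FRAX underestimates risk after an old clinical vertebral fracture or multiple fractures, despite having bone density and the prior fracture tick. Some high-risk patients would therefore fall below your cutoff.

Use the histories you are collecting to count clinically diagnosed, low-trauma fractures, omitting the skull, cervical spine, hands, ankles and feet. For patients aged 40 or older with a clinical vertebral fracture or a count of at least two, multiply major osteoporotic probability by 1.3. For a count of at least two, also multiply hip probability by 1.7. Expect this to bring average predictions within about 10% of observed risk, with less certainty for men and for the hip figure. Where someone has both histories, try applying 1.3 only once, and check calibration in that group.

Add nothing for hip fracture itself, although your guideline may well class those patients as high risk anyway. Keep the recent fractures separate, as proposed, and classify the rest after adjustment.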